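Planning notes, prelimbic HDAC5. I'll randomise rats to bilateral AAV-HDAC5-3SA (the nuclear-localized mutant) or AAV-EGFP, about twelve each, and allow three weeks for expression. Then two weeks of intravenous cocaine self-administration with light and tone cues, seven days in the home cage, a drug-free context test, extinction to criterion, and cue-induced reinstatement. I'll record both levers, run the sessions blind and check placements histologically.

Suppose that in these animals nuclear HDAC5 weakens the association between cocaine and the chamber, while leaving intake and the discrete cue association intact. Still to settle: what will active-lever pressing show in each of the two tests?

The HDAC5-3SA rats should press the active lever less than the EGFP rats in the context test, and about as much as them in cue-induced reinstatement. Inactive-lever pressing should be low and similar in both groups.

In the first test, with no drug, light or tone, the chamber is the main prompt to seek cocaine. A weaker association with it should mean fewer presses. Since intake is unchanged, both groups will have had comparable drug exposure and cue pairings.

Extinction then brings both groups down to the same low criterion, which the HDAC5-3SA rats may reach sooner. Restoring the light and tone calls on an association that is intact, so pressing should rebound similarly in both.

I did wonder whether extinction, by recruiting other circuits such as the infralimbic projection to the accumbens shell, could conceal an effect on cue-driven seeking. That would require a cue deficit to conceal, and here the cue association is taken to be intact. Both groups also undergo the same procedure, extinction without the cues leaves their association with cocaine largely preserved, and reinstatement after extinction still depends on prelimbic cortex. If anything, extinction makes the cue test cleaner by reducing the chamber's contribution.

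I'll keep the planned order, compare groups on both levers in the context test, and measure reinstatement against each rat's final extinction sessions.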